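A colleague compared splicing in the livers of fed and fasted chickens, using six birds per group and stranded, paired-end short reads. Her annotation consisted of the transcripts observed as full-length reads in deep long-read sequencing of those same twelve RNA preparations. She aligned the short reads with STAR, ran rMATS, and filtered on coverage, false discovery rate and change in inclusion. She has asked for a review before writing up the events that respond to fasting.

Her approach is sound. The point to consider in an rMATS review is where the annotation came from, because the program builds candidate events from it. When a reference lists isoforms that the samples lack, as multi-tissue references do, the same reads can produce a much longer significant list. The additions include real events and absent structures, and a strict P cutoff does not remove all of the false ones. Both paths of each event then need their own verification.

Here, every annotated transcript was observed at full length in the very RNA being compared. There are no imported isoforms to supply absent paths, and both feeding states contributed, so forms specific to either are represented. A second run with a restricted annotation would have nothing to remove. She can finish in the usual way.

1. Confirm that mapping rates are comparable and that the samples cluster without signs of swapped labels or a batch effect.
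2. Check that the annotation and alignments use the same genome assembly, and that the read length and strand settings match the libraries.
3. Record which condition was entered first, because rMATS reports the inclusion difference as group 1 minus group 2.
4. Use one output type consistently, such as junction counts, and remove poorly covered events. An average of at least ten informative reads per sample in each group is a common choice.
5. Apply the planned thresholds, for example a false discovery rate below 0.05 and an absolute inclusion difference of at least 0.1.
6. View the leading events in sashimi plots to see that no single bird drives them, and confirm those central to the paper by RT-PCR.
7. Report the software versions, the thresholds and how the annotation was made.

With those routine checks complete, she should go ahead and write up her list.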